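A glaucoma researcher would naturally assume that a sham suture lying flat around a rat's eye does nothing. Over weeks, however, it can raise pressure and kill retinal cells, probably by tightening. Any control that reproduces part of an injury makes the deliberate injury seem smaller.

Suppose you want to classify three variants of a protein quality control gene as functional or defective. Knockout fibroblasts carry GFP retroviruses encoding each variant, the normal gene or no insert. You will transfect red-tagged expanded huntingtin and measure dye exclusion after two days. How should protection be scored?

A score needs a reference, and one that imposes its own burden can erase the difference being sought.

| Eye | Fibroblast |
|---|---|
| Tight suture | Expanded huntingtin |
| Flat sham | Tag or normal huntingtin |
| Sham damages retina | Control kills vulnerable cells |

Dividing by a control construct could therefore inflate the weakest lines' scores, making defective variants look functional. A surgeon can loosen the sham, but here you need a baseline without transfected protein.

When proteostasis is impaired, normal huntingtin can be toxic, as can the tag in cells carrying a GFP vector. Plate reagent-only, tag-only, normal and expanded huntingtin wells for all five lines. Score each construct as V(construct)/V(reagent only), where V is the viable fraction within that line. Compare variants on these scores, controls included, before taking any ratio between constructs.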